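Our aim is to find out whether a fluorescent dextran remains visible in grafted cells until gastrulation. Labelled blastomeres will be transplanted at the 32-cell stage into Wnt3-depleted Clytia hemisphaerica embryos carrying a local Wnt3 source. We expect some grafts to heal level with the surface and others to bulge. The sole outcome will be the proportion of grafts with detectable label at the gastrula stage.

A hasty analysis could get the denominator wrong by borrowing an exclusion rule from polarity experiments. In that work, a protruding graft acts as an aboral pole and redirects host cells, an effect easily credited to a knockdown. Inferring polarity gene function therefore calls for matched controls, shape scoring first, and flush grafts far from the Wnt3 source.

Our only outcome is whether the dextran can be seen. The direction in which host cells point cannot change that answer, so removing bulging grafts would throw away valid observations and make the estimate less precise.

We will confirm the label just after transplantation and image each embryo again at gastrulation with the same settings. Unlabelled embryos of the same age will define background fluorescence. Each grafted embryo will contribute one result, visible or not visible, and embryos that die beforehand will be listed separately. We will report the visible proportion with a binomial confidence interval, counting every surviving graft whatever its shape or position.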